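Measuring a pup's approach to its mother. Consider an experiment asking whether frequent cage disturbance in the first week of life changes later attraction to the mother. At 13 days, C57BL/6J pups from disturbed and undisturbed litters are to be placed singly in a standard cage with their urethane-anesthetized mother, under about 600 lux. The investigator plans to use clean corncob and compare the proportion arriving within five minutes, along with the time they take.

The choice of bedding matters most here. Although a clean floor seems the natural way to control odor, bench experience shows that most pups of this age freeze on it. The reason is unknown. With both groups motionless, a real difference can vanish, and immobility can be misread as weak attachment.

The usual remedy is to add some soiled home-cage bedding, after which about nine in ten normally reared pups approach. Its advantage rests on practice and not on a side-by-side test, and the proportions below are workable without being a demonstrated optimum.

Begin by reserving enough bedding from each litter's own cage for all its trials. Sample the same location in every cage, at the same number of days after a cage change. Mix 30 cc of this material with 100 cc of clean corncob and spread it evenly. Lay the mother in a consistent position, place one pup at one end of the cage, and record from overhead for five minutes. Keep the mother and the waiting pups warm. Before the next pup, clean and dry the cage and lay a fresh mixture from that litter's supply.

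On the recording, define one zone along the mother's belly and another along her back. Score entry into either, latency to entry, time within the zones and mean distance to the nearer one. Score immobility separately, since a pup that fails to arrive may have stayed put or moved away. Retain such pups as observations censored at five minutes, and account for litter in the analysis, because littermates are not independent.

These expectations belong to the age, strain and conditions described, and they should be checked before use elsewhere. The cage-disturbance experiment falls within them, so the investigator should test every litter on its own mixture and present immobility together with approach.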